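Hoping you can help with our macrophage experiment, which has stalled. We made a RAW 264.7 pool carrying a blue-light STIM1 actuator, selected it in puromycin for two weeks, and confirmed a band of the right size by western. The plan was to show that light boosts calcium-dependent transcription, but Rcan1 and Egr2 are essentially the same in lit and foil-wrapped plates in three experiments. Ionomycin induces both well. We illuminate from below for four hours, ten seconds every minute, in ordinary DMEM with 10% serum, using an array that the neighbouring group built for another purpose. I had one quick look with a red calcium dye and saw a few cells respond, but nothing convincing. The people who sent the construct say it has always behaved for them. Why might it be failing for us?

I suspect too few cells express working actuator. RAW 264.7 readily silence transgenes while staying puromycin resistant, and a western can't reveal that. Check the positive fraction by flow or immunostaining, then sort dim and moderate expressers and use them promptly.

The borrowed array comes next. Confirm roughly 470 nm and 1 mW/cm² at the cells, then measure calcium after illumination with that array. If positive cells respond only to microscope light, fix the array. If neither works, test Orai function with thapsigargin and calcium add-back. If only dim cells respond, the others may have too much actuator for their Orai, so keep expression low or coexpress Orai1.

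Your pulses may also be too sparse, since LOV2 actuators switch off within tens of seconds and NFAT needs sustained calcium. Try 30 seconds on, 30 off, in phenol red-free medium, watching temperature. Sample at one, two and four hours because Egr2 peaks early, and include illuminated parental cells.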